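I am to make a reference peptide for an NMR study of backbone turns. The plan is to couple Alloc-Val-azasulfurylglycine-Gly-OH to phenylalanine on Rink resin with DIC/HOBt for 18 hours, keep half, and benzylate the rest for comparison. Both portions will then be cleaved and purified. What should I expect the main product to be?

Epimerisation is the standard fear in fragment coupling, but my activated residue is achiral glycine. What bothers me more is exposing an odd linkage to reactive conditions and assuming that it emerges unchanged. Susceptible groups can react whether or not they are the target. Crystallographers meet this when a ligand's N-oxide oxygen moves to carbon, probably under X-rays, leaving them modelling the wrong isomer.

My exposure is activation, and my weak spot is probably the sulfonyl-bound hydrazide NH. The known outcome for such fragments is deletion, so I should expect mainly Alloc-Val-Phe amide, though proportions may vary. That would leave little to study.

To keep all three residues, I'll put Fmoc on that nitrogen at the tert-butyl ester stage, using 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate. After TFA cleavage, I'll couple, cap, and remove Fmoc, leaving Alloc on. Before benzylating, I'll check by LC-MS for material 151 Da light.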